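Cap cells in the fruit fly ovary stay dark when the genetic switch c587 drives a fluorescent reporter. Yet they lose protein when that switch drives gene silencing, probably because silencing needs less activity than a visible glow does.

In four-day-old zebrafish, immune cells drawn to an infected ear tend to gather outside it, for unknown reasons. A count of the interior overlooks cells that did respond. Both measurements add a condition, brightness or entry, that a real response need not meet.

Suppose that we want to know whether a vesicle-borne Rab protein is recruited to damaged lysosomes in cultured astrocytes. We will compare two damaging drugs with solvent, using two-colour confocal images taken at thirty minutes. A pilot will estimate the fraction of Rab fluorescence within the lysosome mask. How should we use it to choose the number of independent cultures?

This score also adds a condition, since the protein must both arrive and overlap. The mask edge corresponds to the ear's wall, and vesicles halting outside it would be as invisible as the cap cells. The pilot would then understate the effect, prompting a needlessly large experiment or none at all.

Ral GTPases behave this way, forming puncta beside mitochondria after treatment with the uncoupler CCCP. For the Rab it is only a suspicion, so draw intensity profiles across lysosomes under each drug. If the peaks coincide, keep overlap. If either drug gives offset peaks, measure puncta-to-lysosome distances in every group, against puncta randomly repositioned within the same region. Avoid dividing by a surrounding ring, which can turn a gain into an apparent loss. Then calculate replication from the variation in proximity between cultures.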